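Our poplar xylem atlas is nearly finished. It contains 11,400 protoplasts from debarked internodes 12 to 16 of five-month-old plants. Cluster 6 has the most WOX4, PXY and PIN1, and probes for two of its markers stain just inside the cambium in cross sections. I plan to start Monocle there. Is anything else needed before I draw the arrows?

Cluster 6 could be ray parenchyma, a destination. Most initials leave with the bark, while rays express those genes and pass through the zone you stained, so your probes cannot settle it. Sequence laser-microdissected rays, vessels and fibers from matching internodes. Correlate their whole transcriptomes with your clusters, count shared upregulated genes, and assign identities where both agree. Only then choose origins among the remaining clusters. Other labs report mixed findings, so test this in your plants. If cluster 6 matches rays, point the arrow toward it.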